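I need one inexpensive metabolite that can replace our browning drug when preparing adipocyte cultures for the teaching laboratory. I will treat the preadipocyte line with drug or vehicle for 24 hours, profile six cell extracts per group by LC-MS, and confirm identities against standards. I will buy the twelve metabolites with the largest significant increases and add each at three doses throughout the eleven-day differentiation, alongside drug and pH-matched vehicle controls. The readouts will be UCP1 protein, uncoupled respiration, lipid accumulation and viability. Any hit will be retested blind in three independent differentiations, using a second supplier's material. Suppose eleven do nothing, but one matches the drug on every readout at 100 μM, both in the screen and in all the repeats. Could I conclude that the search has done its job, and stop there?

What I need is a cheap additive that gives students browned adipocytes, so the evidence has to show that the substitution works reliably. Twelve compounds at three doses give me 36 chances of a lucky result, which would make me wary of the screen alone. Three independent, blinded differentiations that reproduce every readout make luck a very poor explanation. Material from a second supplier makes an active impurity unlikely, and the matched vehicle covers a change in pH.

Could the cultures look browned without being so? A metabolite might raise oxygen consumption by serving as fuel or by making mitochondrial membranes leaky, but neither action by itself would explain UCP1 protein reaching the level seen with the drug. A compound that simply produced more adipocytes could raise total UCP1, but I would then expect lipid accumulation to depart from the drug-treated value. Toxicity could reduce lipid and disturb respiration, yet viability also matches. These measurements have different weaknesses, and their agreement is persuasive for a teaching preparation.

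The search was certainly incomplete. I sampled at one early time, considered only increases and bought only the largest, so I may have missed other active metabolites. The hit might also have nothing to do with how the drug works, especially as 100 μM in the medium need not resemble its natural concentration in cells. Those gaps would matter if I were claiming a mechanism or the best possible compound. I need just one that works, and I have tested it in the cell line and over the full differentiation for which I want it. The eleven failures take nothing away from that test.

Cost is easy to judge from the order I have already placed. For a molecular weight of around 200, the dose is only 20 mg per litre of medium. Provided that comes in below the drug, further searching would spend time and money for little gain. I am confident enough to stop here and prepare the class cultures with this metabolite at 100 μM.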